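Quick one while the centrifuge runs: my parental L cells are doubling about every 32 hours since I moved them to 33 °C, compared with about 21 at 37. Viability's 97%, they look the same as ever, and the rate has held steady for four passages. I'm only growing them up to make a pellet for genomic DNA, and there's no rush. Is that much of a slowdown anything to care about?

No, that's a normal slowdown. Mammalian cells commonly take one and a half to two times as long to double at 33 °C, so going from 21 to 32 hours is what I'd expect. With 97% viability, unchanged morphology and a steady rate over four passages, they're healthy, and the DNA will be just as good.

For the pellet:

- Allow about four days for an eightfold expansion, and harvest at around 80 to 90% confluence.
- Aim for 2 to 5 million cells per tube, which suits most spin columns and typically gives 10 to 30 µg of DNA.
- Spin at about 300 × g for five minutes, wash once in PBS, remove the liquid and freeze at −80 °C.

Freeze a spare pellet while you're there, so a failed extraction doesn't mean growing them again.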